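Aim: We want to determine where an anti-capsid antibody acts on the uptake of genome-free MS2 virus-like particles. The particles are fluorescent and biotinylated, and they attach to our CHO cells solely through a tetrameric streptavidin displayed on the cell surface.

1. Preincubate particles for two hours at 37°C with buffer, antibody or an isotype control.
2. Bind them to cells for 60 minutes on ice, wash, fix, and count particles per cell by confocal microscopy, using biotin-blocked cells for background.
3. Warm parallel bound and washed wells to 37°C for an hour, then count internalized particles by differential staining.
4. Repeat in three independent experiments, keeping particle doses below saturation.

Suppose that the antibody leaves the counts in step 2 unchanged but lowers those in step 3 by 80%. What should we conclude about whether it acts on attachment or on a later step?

The particles are held by biotin and streptavidin, and that largely determines how I read the two counts. Binding is measured on ice, where endocytosis is essentially stopped, and unbound particles are washed away before warming. Step 3 therefore follows a population that has already attached.

My first concern is that equal counts might hide weaker attachment. With an ordinary receptor, an antibody could reduce the number of contacts, leaving particles that survive a cold wash but fall off at 37°C. That would look like blocked entry. Here, however, even a single bond between biotin and normal tetrameric streptavidin should generally outlast the hour, and there is no weaker attachment route. I would not expect detachment to explain an 80% loss.

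Could the binding assay be insensitive to a real difference? Doses are below saturation, so a substantial fall in attachment should lower the count, and the biotin-blocked cells account for nonspecific sticking. The isotype control covers general effects of adding immunoglobulin, while the buffer control undergoes the same two hours of warming, so heat damage would not single out the antibody sample.

I also wonder about aggregation, because a bivalent antibody can link capsids. Extensive clumping should change the number of separate spots in step 2, so unchanged counts make it an unlikely main explanation. As for staining, if the antibody hid surface particles from the external stain, they would be scored as internal. That would raise apparent uptake, which is the opposite of the result.

I would conclude, with good confidence, that the antibody leaves attachment intact and inhibits a subsequent step leading to internalization, provided the effect holds against the isotype control across the three experiments. The counts do not identify that step, which might be streptavidin clustering or membrane wrapping, and the conclusion applies to this engineered uptake route. For the question being asked, the outline is sound and I would run it as written.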